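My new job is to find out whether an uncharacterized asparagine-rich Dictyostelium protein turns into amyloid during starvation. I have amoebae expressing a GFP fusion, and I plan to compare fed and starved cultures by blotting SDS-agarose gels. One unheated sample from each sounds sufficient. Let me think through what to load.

I could wrongly report "no amyloid" from those two lanes. Yeast-expressed Ogataea methanolica Sup35 N-YFP forms amyloid yet smears only after boiling, whereas boiling abolishes the S. cerevisiae Sup35 smear. I can't tell in advance which, if either, my protein resembles. So I'll split each lysate in loading buffer for 7 minutes at either room temperature or a boil. A smear in either lane is evidence, collapse or no collapse, which I'll support with both thioflavin T staining and hexanediol resistance in the amoebae. I'm loading four lanes, alongside paired heat-sensitive controls.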